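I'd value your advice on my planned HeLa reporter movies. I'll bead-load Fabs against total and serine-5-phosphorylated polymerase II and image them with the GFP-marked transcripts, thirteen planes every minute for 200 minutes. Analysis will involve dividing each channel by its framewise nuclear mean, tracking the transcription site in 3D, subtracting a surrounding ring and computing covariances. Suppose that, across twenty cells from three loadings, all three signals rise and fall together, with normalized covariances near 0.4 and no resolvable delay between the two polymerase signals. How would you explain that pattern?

Let's ask what this analysis assumes. Ring subtraction and covariance suit an isolated spot on a smooth background, with nuisance changes that scale the whole image. Our Fabs also label polymerase throughout the nucleus, so we should check that those assumptions carry over.

Could cell-wide brightness changes survive? Laser flicker and bleaching act mostly multiplicatively, so dividing by each frame's nuclear mean removes them, while the ring removes local additive background. The leftovers would have to supply roughly 40% of the variance, which is implausible after both corrections. Focus changes could affect the spot more than the mean, but thirteen planes and 3D tracking should keep that small beside a transcriptional burst.

We also assume that the probes keep up. Fabs generally exchange within seconds to tens of seconds, which is fast enough for bursts lasting minutes, although it blurs finer timing.

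So we read the pattern as transcriptional bursting. Groups of polymerases arrive, become phosphorylated on serine 5, make RNA and leave. The two polymerase signals appear simultaneous because phosphorylation follows recruitment faster than our one-minute sampling resolves, and both Fabs report overlapping populations. Measuring that delay would take imaging every few seconds or faster.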